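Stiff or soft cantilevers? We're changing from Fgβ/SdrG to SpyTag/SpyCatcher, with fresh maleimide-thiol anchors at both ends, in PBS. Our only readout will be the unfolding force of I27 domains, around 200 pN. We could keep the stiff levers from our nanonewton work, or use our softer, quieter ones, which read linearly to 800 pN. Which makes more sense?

**Best answer:** Saturating the detector is the natural fear with soft levers, but 800 pN leaves ample room for your peaks.

You are also trading repeated loading for a single pull, which matters when a support needs earlier loads to reach full strength. Maleimide anchors probably do, through force-promoted ring hydrolysis, so covalent pickup can detach at lower forces than a strong reversible handle.

That may well happen in your experiment, but it only costs data when the event of interest lies near the breaking force. Even fresh maleimide anchors routinely carry I27 through unfolding at 200 pN, and you aren't measuring the final rupture.

Use the soft levers for their lower noise. Couple as usual, calibrate each lever, and analyze the single-tether sawtooth traces.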